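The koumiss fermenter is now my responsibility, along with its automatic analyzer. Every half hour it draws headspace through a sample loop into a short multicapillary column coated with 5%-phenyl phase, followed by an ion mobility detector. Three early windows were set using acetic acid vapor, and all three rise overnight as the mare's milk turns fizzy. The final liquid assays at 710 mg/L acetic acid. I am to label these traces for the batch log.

Automatic sampling changes nothing about which compounds this phase might let through together. The fizz suggests yeast, so ethyl acetate could be filling two windows, with diacetyl from the culture in the third. A rising trace proves little, since all three compounds can accumulate, and IMS may miss the acid even at our final concentration. Other labs have mixed experience of this overlap, so I will test the analyzer itself.

First I will feed the loop acetic acid, ethyl acetate, diacetyl and ethanol one at a time. More importantly, I will sample a low-yeast cultured milk holding at least 710 mg/L acid, at matching pH and temperature. If the windows stay empty, I will log acid from liquid assays and give tentative aroma labels only where my standards match, with overlaps noted.

If diacetyl shares an acid window, I will see whether our drift tube can cover 60–140 °C and use the coolest setting that separates them, maybe near 120 °C. Otherwise I need a polar column. Either change means rechecking the standards and ethanol-rich koumiss, particularly for ethyl acetate.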